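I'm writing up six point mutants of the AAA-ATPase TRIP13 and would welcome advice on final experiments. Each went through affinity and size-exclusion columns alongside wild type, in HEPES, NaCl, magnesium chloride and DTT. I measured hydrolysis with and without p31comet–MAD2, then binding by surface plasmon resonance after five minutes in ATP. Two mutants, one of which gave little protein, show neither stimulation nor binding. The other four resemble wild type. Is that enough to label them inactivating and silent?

Both labels need another round of purification. All your proteins were isolated without nucleotide, and variants can respond differently to that. A competent mutant may appear inactive, while an abnormal one may pass as normal. Five minutes in ATP cannot be trusted to reset them, and two assays on the same material share any purification effect.

1. Split the cells for wild type and all six mutants before lysis. Process one half as before and the other with 1 mM ADP in every buffer, including size exclusion. Keep magnesium and everything else identical. This is the essential step.
2. Record both yields. Improvement with ADP is a warning, but proteins that purify well can change behaviour too.
3. Quantify protein with a dye assay such as Bradford, as ADP absorbs in the ultraviolet.
4. Calculate free ADP carryover as buffer concentration divided by dilution factor. A fiftyfold dilution leaves 20 µM. Match final ADP in all assays so that direct inhibition isn't mistaken for history.
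5. Measure specific activity alone and with saturating partner. Give both rates and their ratio, because a raised basal rate can itself shrink fold stimulation.
6. Run both preparations over the chip with the same ATP concentration in sample and running buffer. Inspect dissociation, since an unstimulated mutant might bind and fail to let go.
7. Compare each mutant with wild type from the same condition, across independent preparations.

A defect that persists in both conditions is more safely assigned to the mutation. If binding returns with ADP, write "did not bind when purified without nucleotide" and show both results. Check against cellular phenotypes, and measure folding, assembly and bound nucleotide before suggesting a mechanism.

Don't simply switch to ADP, which can lower yield or binding response and may be no closer to the cellular state. Support for this approach is limited to one enzyme at one ADP concentration, so try wild type and one mutant first.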